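Few colonies from a Candida mutant unable to make the sugar trehalose might suggest that the culture was mostly dead. Yet these cells die during routine dilution in saline, probably from osmotic shock. The count includes damage done in preparing to count.

Primary blood vessel cells can likewise seem poor at expressing plasmids. They probably recognise the incoming DNA as foreign and suppress it, since inhibiting their immune signalling improves expression. In both cases, a preparatory step changes the property being measured.

Exercise.

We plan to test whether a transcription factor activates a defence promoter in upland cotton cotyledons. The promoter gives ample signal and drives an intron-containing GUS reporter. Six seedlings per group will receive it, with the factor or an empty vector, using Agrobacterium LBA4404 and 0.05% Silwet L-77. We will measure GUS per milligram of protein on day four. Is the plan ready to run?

Solution. Not until we ask whether delivery touches the process under study. Living cells react to foreign material, and their reaction enters the control as well as the test.

Inoculation corresponds to the dilution or the incoming DNA, but here the reading probably errs upwards. A defence promoter may already be active in the empty-vector group, leaving the factor little to add. A real activator could be dismissed. Nor does provoking less response improve expression here, as it does in vessel cells, so we must accept a trade.

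In cotton cotyledons, LBA4404 gives roughly ten times the GUS activity of GV3101 and four times that of EHA105, for unknown reasons and on limited evidence. Start with it when signal is scarce. However, both it and Silwet increase wound-responsive transcription. With signal to spare, use EHA105 and 0.01% Tween 20 in both groups. Some stress remains, so measure the wound marker GhWRKY40 against GhUBQ7 in inoculated and untreated seedlings.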